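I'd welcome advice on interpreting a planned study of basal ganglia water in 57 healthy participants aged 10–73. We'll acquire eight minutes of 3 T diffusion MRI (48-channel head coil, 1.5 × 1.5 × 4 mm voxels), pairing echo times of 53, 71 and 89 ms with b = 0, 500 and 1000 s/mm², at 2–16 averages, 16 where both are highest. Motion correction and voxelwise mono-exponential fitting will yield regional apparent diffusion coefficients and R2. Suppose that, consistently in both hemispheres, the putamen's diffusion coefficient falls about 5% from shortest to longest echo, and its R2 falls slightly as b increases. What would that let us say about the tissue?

A water molecule in the putamen wanders roughly 15–20 μm between excitation and echo, meeting membranes and the field disturbances around stored iron. Its surroundings should be stable over eight minutes, but longer echoes favour molecules that relax slowly, and stronger diffusion weighting favours those that move least. A 5% fall from about 0.7 × 10⁻³ mm²/s corresponds to a 3.5% signal excess at the longest echo and highest b. Spread over 36 ms, this is an R2 decrease of roughly 1 s⁻¹, so the two findings express the same coupling.

The noise floor could produce that excess, and averaging magnitude images would not remove it. However, with T2 near 60 ms, the weakest image retains about a quarter of the strongest image's signal. A plausible starting signal-to-noise ratio of 30–40 for these 9 mm³ voxels leaves roughly 8–11 per acquisition, giving a Rician bias below 1%. Explaining the whole effect would require a ratio near 4, or an unfavourable sum-of-squares coil combination. Noise is therefore unlikely to dominate with a normal modern reconstruction, though the margin is smaller in older, iron-rich putamina.

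Contamination by cerebrospinal or perivascular fluid is a poor explanation. That water both moves quickly and relaxes slowly, so it would raise the diffusion coefficient at longer echoes, opposite to the finding.

The result would thus support a real, modest coupling between diffusion and relaxation in the putamen, with the longer-lived signal showing lower apparent mobility. A single uniform pool with fixed diffusivity and R2 would be inadequate, and reported coefficients should specify echo time. The pattern is consistent with a faster-diffusing, shorter-T2 population fading first, but does not identify compartments or their fractions. Iron-related local gradients could contribute, as could greater restriction if diffusion time lengthens with echo time.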